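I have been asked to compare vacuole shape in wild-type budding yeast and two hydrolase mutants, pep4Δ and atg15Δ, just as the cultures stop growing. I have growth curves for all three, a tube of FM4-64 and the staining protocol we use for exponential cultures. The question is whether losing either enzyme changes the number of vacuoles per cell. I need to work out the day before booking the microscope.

Our 30 minute chase won't do, because dye reaches the vacuole much more slowly in early stationary phase. I should allow about 3 hours for wild type. Both mutants are slower still, often unfinished by then, so I could mistake travelling dye for extra vacuoles. These timings rest on thin evidence, so I'll inspect each strain at 3, 4 and 5 hours and take the earliest time giving dependable rims that match transmitted light. Waiting longer may not work, in which case I'll need to locate the vacuoles another way.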